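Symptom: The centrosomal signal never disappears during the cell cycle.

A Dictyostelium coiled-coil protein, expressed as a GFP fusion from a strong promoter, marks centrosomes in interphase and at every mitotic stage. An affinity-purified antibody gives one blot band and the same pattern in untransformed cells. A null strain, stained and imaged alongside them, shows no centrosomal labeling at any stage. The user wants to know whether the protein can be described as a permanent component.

Diagnosis: Nothing is wrong, and the protein can be described as present throughout the cycle.

A constant signal is doubtful when it rests only on an overexpressed fusion and an antibody with no genetic validation. Surplus protein can linger at the centrosome, while the antibody might recognize a permanent neighbor of similar size, so the two can agree and both mislead. Timing then requires movies of an endogenous knock-in.

Here, however, the labeling is lost in the null strain, where a cross-reacting neighbor should still have stained. The signal in untransformed cells therefore reports the intended protein at its native level, and permanent residence is unsurprising for a structural protein. No knock-in is needed for this claim.

Action: Stage the fixed cells by tubulin and DNA staining as usual. Count labeled centrosomes at each stage, and report the counts with cell numbers. Show parent and null images at identical exposure and contrast. Present the antibody staining as the main evidence, with the GFP fusion as support.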